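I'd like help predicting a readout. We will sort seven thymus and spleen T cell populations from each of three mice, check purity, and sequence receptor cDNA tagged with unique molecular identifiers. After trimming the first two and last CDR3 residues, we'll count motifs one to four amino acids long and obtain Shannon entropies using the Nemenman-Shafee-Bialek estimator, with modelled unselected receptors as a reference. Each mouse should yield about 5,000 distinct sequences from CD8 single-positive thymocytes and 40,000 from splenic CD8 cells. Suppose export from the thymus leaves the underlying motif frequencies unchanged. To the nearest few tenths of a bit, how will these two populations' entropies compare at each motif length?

If export leaves motif frequencies unchanged, the two populations have the same true entropy at every motif length, so you would expect matching estimates. Entropy depends on those frequencies, and collecting eight times as many sequences simply measures them better.

What could undo this is undersampling. If the thymic sample missed too many motifs, it would look less diverse purely because it is smaller. A trimmed CDR3 has roughly ten or eleven residues, so 5,000 sequences supply about 50,000 single residues, 45,000 pairs, 40,000 triplets and 35,000 four-residue motifs. Against 20, 400 and 8,000 possibilities, the first three lengths are well enough covered.

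Only length four, with 160,000 possibilities, has fewer observations than categories. However, CDR3 motifs are very unevenly used, because germline segments and residues such as glycine and serine dominate. The effective number is probably of the order of several thousand to ten thousand, so even the thymic sample will contain many repeats. A raw frequency calculation might fall short by roughly half a bit, but the Nemenman-Shafee-Bialek estimator uses those repeats to allow for unseen motifs. A long tail of rare motifs can still leave a small downward bias, roughly a tenth or two of a bit, which is within the resolution you asked for.

The straightforward prediction therefore holds. Expect differences of a few hundredths of a bit or less at lengths one and two, under about a tenth at length three, and up to about two tenths at length four, with the thymic value the lower if anything. To the nearest few tenths of a bit, thymic and splenic CD8 entropies will be the same at all four lengths.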